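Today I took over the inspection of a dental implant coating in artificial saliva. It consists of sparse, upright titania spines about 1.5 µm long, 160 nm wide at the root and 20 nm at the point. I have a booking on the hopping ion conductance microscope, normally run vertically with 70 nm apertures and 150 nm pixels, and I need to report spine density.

The usual first move is to scan vertically and count broadened peaks. But my walls lean only arctan(140/3000), about 3°, and the points are smaller than the aperture and pixels. The current may stay above the setpoint until the pipette nears the substrate, erasing whole spines. I will tilt the pipette and hopping axis to about 35° above the surface so that the walls obstruct current, use hops exceeding 1.5 µm/sin 35°, and count in substrate coordinates. The evidence is thin, so I will check detection and damage on a known coating.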